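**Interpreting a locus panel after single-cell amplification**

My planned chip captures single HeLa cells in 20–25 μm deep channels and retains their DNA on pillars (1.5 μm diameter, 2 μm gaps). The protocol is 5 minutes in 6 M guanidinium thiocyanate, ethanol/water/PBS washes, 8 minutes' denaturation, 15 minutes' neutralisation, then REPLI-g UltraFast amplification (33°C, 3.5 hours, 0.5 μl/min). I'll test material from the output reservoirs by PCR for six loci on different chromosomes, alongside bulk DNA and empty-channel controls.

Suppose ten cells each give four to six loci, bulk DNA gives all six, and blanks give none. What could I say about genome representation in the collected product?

The obvious reading is that each cell's product contains widely separated parts of its genome, with some dropout. Detecting four to six loci means recovering 67–100% of the panel per cell.

That reading would fail if the bands came from contaminating human DNA, or if the gaps reflected assays that did not work. However, contamination common enough to supply most loci in all ten samples should also appear in the empty channels, and those are negative. Bulk DNA gives all six products, so the primers work. Serious guanidinium carryover would suppress amplification generally, which does not fit every cell giving at least four loci. Occasional gaps are expected when amplification starts from only a few copies of each sequence.

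The straightforward interpretation holds: you could report recovery of amplified single-cell DNA from multiple chromosomes, with most tested loci represented in every sample. Six presence-or-absence tests are a coarse sample, so quote the result as panel recovery. A genome-wide coverage percentage, evenness of amplification or allele retention would need sequencing.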